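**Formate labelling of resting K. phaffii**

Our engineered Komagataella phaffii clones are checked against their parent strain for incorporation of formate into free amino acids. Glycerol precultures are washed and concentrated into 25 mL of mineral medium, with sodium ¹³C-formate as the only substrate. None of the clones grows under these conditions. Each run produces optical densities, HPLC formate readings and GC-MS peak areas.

1. **Schedule the harvest for about 24 hours.** Do not extend runs over the weekend to build signal. Most pools can lose enrichment by then despite feeding, probably because starving cells recycle unlabelled biomass.
2. **Assay formate and restore it to 30 mM every 5 to 12 hours.** Divide the decrease since the preceding top-up by hours and OD. Harvest immediately if this rate slumps, because label loss may follow.
3. **Include 2-hour and 72-hour samples for new clones.** These reveal entry points and later decline. The default timing has little data behind it.
4. **Process replicates alongside unlabelled controls.** Use 60% methanol at about −27 °C to halt metabolism, then filter rapidly and extract in hot 75% ethanol.
5. **Calculate the M+0 drop against controls.** Correct for natural isotopes other than the metabolite's own carbons, then divide M+0 by the summed isotopologue areas. To exclude artefacts, require controls within 5% of theory and a drop exceeding that measured error and replicate scatter.
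6. **Inspect serine and methionine fragments lacking the carboxyl carbon.** Carboxyl label alone may reflect CO₂ refixation.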